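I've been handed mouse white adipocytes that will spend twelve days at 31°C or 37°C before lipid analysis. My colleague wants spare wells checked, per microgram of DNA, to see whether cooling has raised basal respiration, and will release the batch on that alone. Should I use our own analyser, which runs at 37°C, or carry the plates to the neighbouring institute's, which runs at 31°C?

Cell numbers may drift apart over twelve days, but dividing by DNA covers that.

More interesting is that differently conditioned cells will face one test environment, which can make one group seem less able than it is. Some eggplant lines likewise seem unable to form embryos on the standard medium, yet form them on another. In cool-adapted adipocytes, a 37°C assay can conceal the higher uncoupled maximum visible at 31°C.

That may well happen in my wells, but it could mislead me only if I were judging capacity or reserve. The release depends on basal respiration, whose roughly 2.5-fold rise shows at either temperature. I'll use our own analyser, equilibrate both groups for 90 minutes at 37°C without CO2, subtract the rotenone/antimycin-resistant rate, and report basal respiration per microgram of DNA.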